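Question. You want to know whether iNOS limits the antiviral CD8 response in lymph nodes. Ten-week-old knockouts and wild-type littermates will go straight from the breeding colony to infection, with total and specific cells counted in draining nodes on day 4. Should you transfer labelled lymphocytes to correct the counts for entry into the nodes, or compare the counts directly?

Model answer. Genetic background is the obvious worry, but littermates take care of it.

A subtler issue is that a deletion can disable something besides the process under study, with both losses attributed to one. Thus stripping lysines from GFP to prevent its disposal in yeast also makes it scarce, possibly through misfolding. For recruitment to confound this experiment in that way, the knockout nodes would have to gather lymphocytes poorly. That can happen in irradiated iNOS-deficient marrow recipients, where it can reverse the apparent effect on expansion. Such chimeras need their swelling checked against uninfected controls and unirradiated mice.

These animals, however, come straight from the colony and are never irradiated. Intact iNOS knockouts have normally swelling nodes, so there is no such defect to correct. Compare the counts directly, and read an increase as evidence that iNOS, somewhere in the animal, restrains the response.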